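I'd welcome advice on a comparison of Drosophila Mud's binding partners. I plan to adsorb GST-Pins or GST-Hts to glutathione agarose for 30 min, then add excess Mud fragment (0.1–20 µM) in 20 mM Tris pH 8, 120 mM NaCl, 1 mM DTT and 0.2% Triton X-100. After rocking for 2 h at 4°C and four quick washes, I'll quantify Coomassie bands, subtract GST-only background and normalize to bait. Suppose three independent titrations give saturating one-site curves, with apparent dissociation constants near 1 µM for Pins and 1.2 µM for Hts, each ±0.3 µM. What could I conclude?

I first wonder whether two hours in the cold is enough to reach equilibrium. Even with a slowish association rate of roughly 10⁴ per molar per second, a 1 µM dissociation constant implies an off-rate near 0.01 per second, so binding would settle within minutes. Diffusion into agarose adds some time, but the kinetics would need to be tens of times slower to matter. I see no reason to expect that here.

Next I consider the washes, which remove some bound Mud along with the free protein. If each complex loses a roughly constant fraction across the titration, that lowers the plateau without moving the midpoint. Pins and Hts could lose different fractions, so I would avoid comparing stoichiometries from band intensities, but reproducible saturating curves still support comparing their midpoints.

Then I look at the supposedly inert components. Tris becomes somewhat more alkaline in the cold, DTT keeps cysteines reduced, and this much nonionic Triton mainly limits sticking, all equally for both baits. GST-only subtraction covers binding to the tag and agarose. The immobilized bait matters more, since GST dimers could favor avidity if Mud oligomerizes, and too much bait could deplete free Mud and push both curves toward the same midpoint. That would require binding sites approaching 1 µM in the reaction. With Mud in excess as you describe, depletion should be minor, while possible avidity is a reason to keep calling the constants apparent.

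Assuming purified proteins, I would conclude that this Mud fragment binds both Pins and Hts directly and saturably, with comparable apparent affinities of about 1 µM under these conditions. The 0.2 µM difference is within the uncertainty, so neither partner can be ranked as tighter. Whether they compete for Mud or bind simultaneously would take a separate competition experiment.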